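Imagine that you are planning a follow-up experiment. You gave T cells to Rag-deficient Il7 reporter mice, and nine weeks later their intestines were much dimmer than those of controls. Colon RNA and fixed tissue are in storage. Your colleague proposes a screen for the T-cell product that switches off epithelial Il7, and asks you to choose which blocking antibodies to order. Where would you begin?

Begin by asking whether anything was switched off. The camera adds up light from every producer. Without T cells, unused IL-7 drives overgrowth of the very epithelium that makes it. Put T cells back, and they consume the excess, the lining thins, and the image fades.

Now think about qPCR. Each lost epithelial cell takes its β-actin along with its Il7, so the ratio barely registers the loss. Meanwhile, less IL-7 means less receptor signaling, which apparently releases a brake on the gene. Colonic Il7/β-actin can actually rise.

So run that stored RNA, count epithelial cells per crypt, and divide the fold change in light by the fold change in cell number. Suppose you had half the light from a third as many cells. Each cell would be 1.5 times as bright, and your screen would be chasing a suppressor for which you had no evidence.

Labs have had mixed results here, so check your own tissue, including for colitis, which adds leukocyte RNA. Order antibodies only if expression per producer really falls.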